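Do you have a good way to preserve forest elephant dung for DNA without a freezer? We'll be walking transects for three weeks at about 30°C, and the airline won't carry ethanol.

I'd swab the dung surface into Longmire's lysis buffer, which is nonflammable and preserves DNA for weeks at tropical temperatures.

1. Before leaving, fill 2 ml O-ring tubes with 1 ml of buffer (100 mM Tris at pH 8, 100 mM EDTA, 10 mM NaCl and 0.5% SDS). Carry the safety data sheet for the airline.
2. Choose dung under about 24 hours old where possible, since freshness matters more than the preservative. Record its estimated age.
3. Wearing fresh gloves, rub a moistened synthetic swab over the shiny outer mucus, where the elephant's cells are concentrated, and snap it into the tube. Take two per pile, plus occasional blanks.
4. Keep the tubes sealed and shaded, then extract or freeze them on return.

As a backup, put about 2 g of outer scrapings into 8 to 10 ml of DESS (20% DMSO and 0.25 M EDTA, saturated with salt) and shake well. RNAlater also works but costs more. If you can buy undenatured 96% ethanol locally, a 24 hour soak followed by storage on silica is well proven, but silica alone dries wet dung too slowly in rainforest.

Try the method on zoo dung held at 30°C for three weeks if you have time, and check your import permit early, as it may specify a preservative or heat treatment.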